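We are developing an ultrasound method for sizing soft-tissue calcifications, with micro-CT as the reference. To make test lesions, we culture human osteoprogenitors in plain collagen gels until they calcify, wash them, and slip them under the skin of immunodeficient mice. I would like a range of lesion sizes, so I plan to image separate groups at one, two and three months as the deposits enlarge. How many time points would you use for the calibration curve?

I would not rely on time to produce larger deposits. Your gels carry no osteoinductive factor, and without one, mineral made in culture can shrink after implantation. In cell-laden GelMA, it tends to be visible in weeks 1 to 3 and to resorb after about week 5. Your later groups could have nothing to size.

Create the range before surgery by making gels of different sizes, and confirm each on CT. Then acquire ultrasound and CT on the same day at weeks 1, 2 and 3, finishing with histology by week 3. Always calibrate against that day's CT.

The evidence for this window is limited, and collagen may behave differently, since it can still contain mineral at four weeks without forming true bone. Scan a few implants weekly through week 5 using a hydroxyapatite phantom and a constant threshold. Divide mineralized volume times mean density by its starting value, and schedule your work before that fraction falls substantially.

For targets that last months, add BMP-2 at implantation, accepting that you will then be imaging bone.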